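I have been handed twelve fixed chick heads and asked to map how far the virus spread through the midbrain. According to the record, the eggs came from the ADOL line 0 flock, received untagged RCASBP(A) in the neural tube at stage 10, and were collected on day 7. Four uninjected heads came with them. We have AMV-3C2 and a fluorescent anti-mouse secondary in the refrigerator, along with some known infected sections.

My first question is whether anything besides the vector could make p19 in these heads. In ordinary chickens, including SPF stock, endogenous proviruses often produce Gag in patches that look like infected clones. Expression differs between flockmates, so a few clean controls prove little. With such eggs I would map the subgroup A envelope by antiserum or in situ hybridization.

These eggs, however, are line 0, which was bred to lack those endogenous loci. That source of Gag is absent, so specific p19 staining means infection. The usual stain is right, and I need neither an envelope reagent nor a flock screen.

Here is what I will do.

1. I will cryoprotect the heads in sucrose, embed them in a consistent orientation, and cut serial sections through the midbrain, recording their order.
2. I will take about every fifth section for mapping and save the neighboring ones.
3. After blocking and permeabilizing, I will incubate with AMV-3C2 overnight at 4°C at our established dilution.
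4. I will wash, apply the anti-mouse secondary, wash again, counterstain the nuclei and mount.
5. In the same run I will include the known infected sections to show that the stain worked, the uninjected heads to show ordinary background, and a secondary-only slide to reveal nonspecific binding.
6. I will image everything at the same settings, taking care not to count autofluorescent blood cells.
7. I will outline the p19-positive regions against anatomical landmarks and report their extent for each embryo, counting small clusters of clearly stained cells as infected too.

The maps will show where the virus went. They will not prove that the insert is expressed, so if that becomes the question, I will probe for it on the saved sections. I can start the sucrose today.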